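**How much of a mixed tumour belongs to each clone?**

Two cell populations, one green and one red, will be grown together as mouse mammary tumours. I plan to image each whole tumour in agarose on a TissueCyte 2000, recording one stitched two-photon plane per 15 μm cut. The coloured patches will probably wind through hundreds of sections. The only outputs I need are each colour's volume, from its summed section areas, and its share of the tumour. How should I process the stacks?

**Best answer:** Segment each plane, add up the areas and multiply by the section spacing, just as you intend.

There is a reason people take extra trouble with some of these datasets. In TissueCyte 2000 stacks of tumours in agarose, consecutive planes sit within about 20 μm of each other, yet the two ends are displaced sideways by up to a few hundred microns. Anyone measuring the direction or three-dimensional form of a patch has to separate that drift from anatomy.

Your outputs are sums of areas. A patch covers the same area wherever its plane sits laterally, so the sum is unchanged, whatever produces the displacement.

1. Use the same acquisition settings for all tumours, and section through each one completely.
2. Outline the tumour in every stitched plane, leaving out agarose and surrounding normal tissue. Decide beforehand whether necrotic regions count towards the total.
3. Within that outline, classify pixels as green, red or unlabelled. Apply one consistent rule to pixels that show both colours.
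4. Multiply each pixel count by the area of one pixel to get the area of each class in that plane.
5. Calculate each volume as V = 15 μm × ΣA, with A in μm². Divide by 10⁹ to convert the result to mm³.
6. Divide the green and red volumes by the whole tumour volume, calculated in the same way. Take the ratio after summing, because averaging the fractions from individual planes would give the small end sections too much weight.
7. Treat each tumour as one observation when you summarise the results.

None of these steps links a position in one plane to a position in another, so winding patches cause no difficulty. Embed the tumours as usual and calculate the volumes directly from the stitched planes.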